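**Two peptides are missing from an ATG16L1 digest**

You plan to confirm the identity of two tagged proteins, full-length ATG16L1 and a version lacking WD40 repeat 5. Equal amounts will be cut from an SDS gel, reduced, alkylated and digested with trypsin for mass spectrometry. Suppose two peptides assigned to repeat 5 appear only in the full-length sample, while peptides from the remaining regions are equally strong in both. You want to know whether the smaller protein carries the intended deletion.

A deletion mutant's activity depends on the state of all the protein that remains, whereas its tryptic peptides report its sequence.

That difference matters when autophagy is the readout. In knockout HeLa cells given tagged ATG16L1, loss of a single repeat essentially eliminates canonical LC3 lipidation. Loss of the complete domain leaves lipidation possible but slows induction and depresses basal turnover. Findings vary between laboratories, so functional mapping calls for checking both kinds of mutant beside full-length protein, with time courses and turnover measurements.

Here both proteins are denatured and cut into peptides before anything is measured. Neither folding nor partner binding contributes to the signal, and the equal strength of the shared peptides shows that comparable material reached the instrument. The obvious reading is therefore correct: the two peptides are absent because their sequence is absent.

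Search the spectra against both expected sequences at your normal false discovery threshold, and map the matches onto each protein. With the gap falling in repeat 5 and coverage on both sides, record the sample as the intended deletion.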